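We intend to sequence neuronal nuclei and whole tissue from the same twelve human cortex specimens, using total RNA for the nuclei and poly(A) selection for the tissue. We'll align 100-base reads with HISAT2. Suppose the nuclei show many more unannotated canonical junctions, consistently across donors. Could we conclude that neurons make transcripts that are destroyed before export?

Your comparison changes the supply of repetitive reads along with the compartment. When such a read has a mismatch, an aligner may prefer to finish it on a similar copy further along, recording a splice that never occurred.

Nuclear RNA supplies those reads abundantly from introns. You could see your excess without any extra splicing, and credit it wrongly to nuclear decay.

So that result wouldn't suffice. HISAT2 systematically makes false introns between nearby repeats, with suspect alignments five to eight times as frequent among spliced reads in total brain RNA as in poly(A) RNA. Their motifs, overhangs and consistency can all look convincing. Screen both sets with EASTR for similar flanks and multiple genomic copies, discard flagged alignments, and report the flagged fraction for each. Then recount distinct junctions. Only the remaining excess merits a biological explanation, and decay would need its own test.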